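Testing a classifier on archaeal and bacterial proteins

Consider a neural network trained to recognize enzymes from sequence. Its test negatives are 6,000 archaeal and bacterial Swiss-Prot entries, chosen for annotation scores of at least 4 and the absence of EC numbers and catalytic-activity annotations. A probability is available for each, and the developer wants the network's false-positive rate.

The usual first move is to count every flagged negative as a mistake. Yet even well-annotated entries may record catalysis only elsewhere, so some flags may be correct. Without viewing predictions, use names, families, Gene Ontology terms and cautions to grade all negatives as enzyme, likely enzyme, uncertain or nonenzyme. Reserve the last grade for a recognized noncatalytic role without catalytic evidence. Then compare mean probabilities and fractions flagged across grades. Enrichment in the enzyme grades suggests label errors. Beside the overall rate, report the rate for supported nonenzymes, with and without uncertain proteins.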